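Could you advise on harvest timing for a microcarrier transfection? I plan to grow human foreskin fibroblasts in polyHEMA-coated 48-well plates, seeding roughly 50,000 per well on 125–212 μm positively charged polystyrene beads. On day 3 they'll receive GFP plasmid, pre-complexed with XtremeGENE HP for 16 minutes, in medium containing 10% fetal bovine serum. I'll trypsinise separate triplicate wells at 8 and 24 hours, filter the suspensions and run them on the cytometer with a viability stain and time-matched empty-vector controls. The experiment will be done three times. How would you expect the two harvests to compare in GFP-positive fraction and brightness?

If this comparison misled you despite clean controls, I would look first at delivery, because empty-vector wells and a viability stain can't tell you whether the plasmid reached the cells. The charged beads could conceivably divert the complexes. However, the DNA is already packaged with cationic reagent, so it has no strong attraction to a positive surface, and by day 3 the beads are covered with serum protein and cells. Some adsorption is possible, but it would affect both harvests. It would have to remove nearly all the dose to hide the time difference, which is unlikely.

The other step those controls miss is recovery, since cells left on beads or in clumps are lost at the filter. To reverse the result, that loss would have to strongly favour GFP-positive cells at 24 hours alone. Cultures only 16 hours apart should detach much alike, so I wouldn't expect that.

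The main influence is the time expression takes. Complexes must enter, escape endosomes and get DNA into the nucleus, often during mitosis, before GFP can be made and mature. At 8 hours only the earliest cells will have crossed your gate. By 24 hours more will have done so, and the early ones will have accumulated stable GFP faster than division dilutes it.

I'd expect a small, dim positive population at 8 hours and a clearly larger, brighter one at 24 hours, probably by severalfold in positive fraction, though absolute efficiency may be modest in these fibroblasts. Of the two, harvest at 24 hours.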